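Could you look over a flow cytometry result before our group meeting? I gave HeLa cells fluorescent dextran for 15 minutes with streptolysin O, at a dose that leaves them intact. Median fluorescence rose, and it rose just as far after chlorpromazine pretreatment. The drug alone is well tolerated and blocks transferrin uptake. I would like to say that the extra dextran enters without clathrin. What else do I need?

A cell's fluorescence sums dextran from ordinary endocytosis, wound repair and leakage. Chlorpromazine and toxin, each tolerated separately, may injure cells together, so extra entry could conceal real inhibition. This is unestablished for your system, so check it.

Prepare vehicle, drug, toxin and combination tubes at your current toxin dose and several lower ones. Measure the propidium iodide-positive fraction during those 15 minutes, before any viability gating. Interpret only doses where toxin still stimulates uptake, positives stay below about 5%, and chlorpromazine adds no damage. Until then, leave clathrin's role open.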